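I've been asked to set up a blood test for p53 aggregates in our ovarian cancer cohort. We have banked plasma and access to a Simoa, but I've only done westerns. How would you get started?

I'd build a homebrew Simoa assay with DO-1 capture and PAb240 detection, which recognises an epitope exposed by unfolding. DO-1 on both sides reads high in controls too, probably from native dimers and tetramers.

1. Get Quanterix's homebrew kit and training, then coat beads and biotinylate detector using carrier-free antibody.
2. Make standards by coupling both PEG-spaced epitope peptides to 15 nm carboxylated silica particles. Recombinant full-length p53 aggregated at 37°C varies too much, so keep it as a positive control.
3. Start with fivefold diluted plasma, 0.3 µg/mL detector and heterophilic blocker.
4. Compare aggregates with native tetramer. PAb240 can also bind unfolded monomers, so confirm plasma aggregates by size exclusion.
5. Check spike recovery, dilution linearity and p53 immunodepletion in spare plasma.
6. Pilot both detectors on twenty cases and twenty controls with matched storage histories, since performance in ovarian cancer is uncertain. Choose by group separation and low controls, because recombinant signal can favour the wrong pair.

Measure p53 autoantibodies too, since they're common in ovarian cancer and can mask your signal.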